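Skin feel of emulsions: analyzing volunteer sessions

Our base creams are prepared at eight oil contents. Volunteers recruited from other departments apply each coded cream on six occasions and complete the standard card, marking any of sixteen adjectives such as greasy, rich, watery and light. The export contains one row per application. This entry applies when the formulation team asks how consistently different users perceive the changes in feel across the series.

Calculate how far apart the creams are within each volunteer's own answers, and correlate those distances across volunteers. Steps 3 and 5 make most of the difference.

1. Make a cream-by-adjective table of proportions for each volunteer, omitting applications with no sensation. Keep volunteers separate, because pooling would blend their vocabularies.
2. Run a principal component analysis on each table and retain 95% of the variance. Center without standardizing, so rarely marked adjectives are not magnified. Expect little effect on the distances.
3. For every two creams, calculate d = √Σ(score difference)² over the retained components. This records the size of a change regardless of its wording. One user's shift from "watery" to "greasy" may be another's shift from "light" to "rich." Correlating adjectives misses that match, and subtracting baseline rates cannot move the shifts into the same columns.
4. Scale each distance matrix to a maximum of one. If a volunteer has matrices for several skin sites, average them after scaling so that none dominates.
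5. Extract the 28 unique distances, calculate Pearson's r for each pair of volunteers, and average. Exclude the diagonal, whose zeros inflate agreement. Also report the adjective-level correlation, which reflects shared wording.
6. Jackknife volunteers for the confidence interval, because pairs overlap. Find the chance level by permuting each volunteer's cream labels, moving rows and columns together.
7. Correlate each volunteer's distances between random halves of their applications. Reliability is about 2r/(1+r), which helps separate noisy answers from real disagreement.
8. Plot the matrices and repeat the comparison within any clusters, since a single thin-versus-thick split can produce high agreement. Regress distances on oil content differences to see whether a simple gradient accounts for them.

Describe the result as agreement on which creams feel similar, since it cannot establish identical sensations. The method has had little validation, so check it against direct ratings of pairwise difference before a major formulation decision.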